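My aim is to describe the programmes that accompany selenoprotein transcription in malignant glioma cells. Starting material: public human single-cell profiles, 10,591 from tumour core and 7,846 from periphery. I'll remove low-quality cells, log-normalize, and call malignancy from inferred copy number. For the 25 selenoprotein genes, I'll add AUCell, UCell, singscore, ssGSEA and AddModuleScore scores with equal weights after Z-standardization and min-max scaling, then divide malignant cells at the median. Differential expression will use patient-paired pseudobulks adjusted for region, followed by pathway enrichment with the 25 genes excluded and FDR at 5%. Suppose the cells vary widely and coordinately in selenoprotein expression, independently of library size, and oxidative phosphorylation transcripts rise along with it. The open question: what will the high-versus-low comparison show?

Your comparison depends on what separates the two halves besides selenoprotein expression. One candidate is the scoring method, since the five algorithms handle ranks and background differently, and averaging will not cancel biases that they share. To change the result, though, they would have to misplace a large share of cells. With wide, coordinated variation in the same 25 genes, they should agree well, with disputes concentrated near the median. That would slightly dilute the contrast without reversing it. Their main shared bias, sequencing depth, is addressed by your supposition of independence from library size.

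The halves could also differ in patient or region of origin, particularly as core and periphery differ in oxygenation. Pairing cancels patient-wide differences, and adjustment removes the average regional difference, provided you form pseudobulks by patient, region and score group. Patients whose cells fall almost entirely on one side of the median will contribute little, but this would have to be true of most patients to defeat the comparison.

Finally, selecting on a score guarantees differences in its own genes. Excluding those 25 removes that direct circularity from the enrichment. Oxidative phosphorylation genes do not belong to the scored set, and you have supposed that they really rise with it, so their signal will survive the exclusion.

You should see higher selenoprotein transcripts in the high group by construction, together with higher respiratory-chain and ATP synthase transcripts, such as members of the NDUF, UQCR, COX and ATP5 families. Oxidative phosphorylation should be positively enriched and, with enough informative patients, pass your 5% FDR. Overlapping mitochondrial pathways will probably appear too, largely reflecting the same genes. You can describe oxidative phosphorylation as a transcriptional programme accompanying selenoprotein expression in malignant glioma cells, without implying causation or measured respiratory activity.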